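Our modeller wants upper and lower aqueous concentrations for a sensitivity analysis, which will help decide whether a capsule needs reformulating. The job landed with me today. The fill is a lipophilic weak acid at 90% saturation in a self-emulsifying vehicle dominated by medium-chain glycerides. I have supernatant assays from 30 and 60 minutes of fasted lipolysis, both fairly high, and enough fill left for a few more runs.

My late samples could make this capsule look misleadingly robust. Drug can drop into dense oil and precipitate early in digestion, then partly recover. I will rerun, sampling just before enzyme for the upper bound, when suspended droplets count as aqueous, and about 5 minutes afterwards for the lower, inhibiting lipase immediately. Both get identical spins, and I will avoid the settled oil. Evidence for that timing is narrow, so I will check neighbouring times. I will also tell the modeller that these bounds need not reflect free drug or flux.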